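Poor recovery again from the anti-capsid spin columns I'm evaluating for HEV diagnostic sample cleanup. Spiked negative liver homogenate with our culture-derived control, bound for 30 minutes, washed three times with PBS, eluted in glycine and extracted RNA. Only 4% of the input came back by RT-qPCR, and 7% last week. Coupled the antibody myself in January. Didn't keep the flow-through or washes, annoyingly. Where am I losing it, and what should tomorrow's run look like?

You're most likely losing it in the flow-through. If your control comes from culture supernatant, most particles are quasi-enveloped, so the antibody can't reach the capsid. These are the causes I'd consider, in order:

1. The capsid is masked. Pretreat the spike with about 0.5% NP-40 for 30 minutes at room temperature, then dilute fivefold. Secreted ORF2 in supernatant can also occupy the antibody, so virus from washed cell lysate or a positive stool suspension is a better control.

2. The virus binds but doesn't elute. Extract directly from the resin with lysis buffer, since you only need RNA. If you keep glycine, collect into a tenth volume of 1 M Tris, pH 8.5.

3. Liver is interfering with capture or PCR. Clarify at 10,000 g for ten minutes and dilute the homogenate. Test RNA neat and at 1:10, where a shift well below 3.3 cycles indicates inhibition.

4. The antibody coupled poorly or has deteriorated. Suspect this if treated virus won't bind even in buffer.

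Tomorrow, run four columns with the same spike: untreated and detergent-treated virus, each in PBS and in homogenate. Add uncoupled, blocked resin with treated virus to check nonspecific sticking, and duplicate if you can. Keep your 30 minute binding and three washes so the results are comparable.

Save the input, flow-through, pooled washes and eluate, then extract the resin too. Add an extraction control to each fraction and calculate total copies, correcting for volume. Give each condition its own input sample, taken after treatment, so degradation or extraction loss isn't blamed on the column.

If detergent moves RNA from the flow-through to the eluate, it was the envelope. RNA left on the resin means poor elution, RNA in the washes means weak binding, and failure only in liver means matrix interference. If even lysate virus in PBS flows through, try fresh antibody on protein G beads.

If detergent helps, include it for real specimens too, especially blood, where HEV is also enveloped.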